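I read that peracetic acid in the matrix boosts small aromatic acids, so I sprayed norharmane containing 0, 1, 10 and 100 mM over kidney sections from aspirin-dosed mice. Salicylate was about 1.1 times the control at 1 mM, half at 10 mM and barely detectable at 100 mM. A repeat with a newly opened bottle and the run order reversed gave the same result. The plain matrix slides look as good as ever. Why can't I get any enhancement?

Most likely, you stepped over the useful concentration. Peracetic acid in sprayed norharmane helps salicylate in a narrow window near 5 mM, while 1 mM does little and 10 mM is already worse than none. Your repeat and healthy controls argue against a bad bottle or instrument fault.

Crystallization probably contributes, as the coating is fine and even near the optimum but coarsens with excess. At high concentrations, the solution's acids could also compete with salicylate for charge, while the oxidants could degrade the matrix or analyte.

Try 0, 2, 3.5, 5 and 7 mM in 10 mg/mL norharmane, since the exact peak is uncertain and may shift with your spray. Spray over equal dried droplets of 1 mM salicylate on undosed kidney, in triplicate, and inspect the crystals on tissue under polarized light. Choose a gain that exceeds replicate scatter, breaking ties downward.

If none helps, drop the additive and try these in order:

- Vary the norharmane loading to half and twice the usual amount, then tune laser energy and low-mass transmission for m/z 137.024.
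- Compare 9-aminoacridine and NEDC on adjacent sections, starting around 10 and 7 mg/mL respectively in 70% methanol, since both suit small acids in negative mode.
- Use larger pixels if you only need to distinguish cortex from medulla.

Include deuterated salicylate, but don't optimize on the ratio, which cancels shared enhancement. Run an undosed kidney blank because endogenous hydroxybenzoates share salicylate's mass. If plain norharmane already shows the distribution you need, carry on with it.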